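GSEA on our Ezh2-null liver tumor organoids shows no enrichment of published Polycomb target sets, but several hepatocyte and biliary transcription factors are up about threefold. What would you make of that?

My best bet is a real, selective shift in lineage state. Ezh2 loss tends to release only those targets whose activators are present, and EZH1 compensates well in liver. Many published Polycomb sets also come from embryonic stem cells, so a few responding genes disappear among hundreds that stay silent. Culture format may contribute too. Hox genes that respond in monolayers can keep residual H3K27me3 and stay silent in organoids, while lineage genes lose the mark and rise, though this is uncertain in liver.

The next possibility is that the factors rose indirectly, because slower growth, organoid size or clonal variation changed differentiation. Less likely, residual undeleted cells are diluting the response, which an EZH2 and H3K27me3 western would quickly reveal.

First, rerun GSEA ranked by the Wald statistic, using hepatocyte and cholangiocyte signatures and a custom set of genes carrying H3K27me3 in liver. Check Cdkn2a, proliferation genes and downstream markers such as Alb, Ttr and Krt19, and confirm that the threefold changes rest on decent counts across independent lines.

Then run H3K27me3 CUT&RUN or ChIP-qPCR, including a few Hox promoters to see whether they keep the mark. Factors marked in controls that lose the mark in knockouts are plausible direct targets, while unmarked ones are probably indirect. Reversal with wild-type EZH2 would exclude a clonal effect. If substantial H3K27me3 persists, try Ezh1 knockdown or valemetostat.

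It is also worth costaining HNF4A and KRT19 in size-matched organoids, since bulk RNA cannot distinguish cells expressing both programs from two separate populations.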